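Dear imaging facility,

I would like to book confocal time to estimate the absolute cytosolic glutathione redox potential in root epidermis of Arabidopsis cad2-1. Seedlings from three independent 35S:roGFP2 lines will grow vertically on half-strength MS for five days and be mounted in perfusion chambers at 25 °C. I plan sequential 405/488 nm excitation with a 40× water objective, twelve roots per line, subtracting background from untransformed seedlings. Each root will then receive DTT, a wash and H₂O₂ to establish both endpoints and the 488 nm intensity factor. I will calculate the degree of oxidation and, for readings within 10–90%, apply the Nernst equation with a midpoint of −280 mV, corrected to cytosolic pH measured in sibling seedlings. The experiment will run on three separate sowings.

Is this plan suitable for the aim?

The first thing I want to know is whether the sensor can resolve the potential expected in this mutant. Because cad2-1 has substantially less glutathione than wild type, its cytosol should be more oxidizing, moving roGFP2 away from its nearly fully reduced state. With a midpoint of −280 mV, your 10–90% window spans roughly −308 to −252 mV at pH 7. The mutant plausibly falls inside it, and you already restrict the calculation to that range.

Next I wonder whether unfused roGFP2 will follow glutathione faithfully. It needs glutaredoxins to equilibrate, but the cytosol supplies these, and the mutation affects glutathione synthesis. A fused glutaredoxin would speed the response, which matters little for a resting measurement. The sensor's own thiols are also unlikely to shift the pool, since micromolar protein is small beside the remaining glutathione and reduction is continually sustained by NADPH.

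The calibration reagents do more than set the sensor's state. DTT stresses the ER, and peroxide can injure cells and alter autofluorescence, but both arrive after the resting reading. Leftover DTT would consume peroxide, which your wash addresses. Measuring both endpoints in each root, along with the 488 nm intensity factor, gives the right conversion from ratio to oxidation.

Mounting could cause hypoxia, but perfusion limits that, and the superficial epidermis is easy to reach with both reagents and light. Autofluorescence under 405 nm excitation should be modest there and is subtracted. Finally, although the fluorescence ratio is fairly insensitive to physiological pH, the midpoint moves by roughly 6 mV per tenth of a unit. Your measurement in siblings deals with that dependence.

I would go ahead as planned. I am fairly confident that none of these risks undermines the design, and that it will give a defensible estimate of the absolute cytosolic glutathione potential, with the remaining uncertainty coming mainly from the pH measurement and the adopted midpoint.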